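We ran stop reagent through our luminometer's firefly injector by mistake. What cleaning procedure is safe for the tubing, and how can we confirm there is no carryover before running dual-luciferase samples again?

Use water, then a 70% ethanol soak, then water again. The firefly quencher can adsorb to plastic and leach back out, so rinsing alone may not clear it. Most injectors tolerate 70% ethanol, but check your manual.

1. Empty the line and discard any firefly reagent that may have been contaminated.
2. Flush with at least 5 mL of deionised water, or three line volumes if that is more.
3. Flush with the same volume of 70% ethanol and leave the line filled for 30 minutes.
4. Rinse with about 10 mL of water, since residual ethanol can affect the assay. Clean the tip and the outside of the intake tube too.
5. Empty the line and prime with fresh firefly reagent.

To test for carryover, leave that reagent in the line for as long as a normal run takes, then collect it. Pipette it by hand onto firefly lysate, alongside reagent from the same batch that never touched the injector, using four to six wells each with matched temperature and timing. Agreement within about 5% is a reasonable pass. Then inject a row of identical wells, where counts climbing along the row would suggest that quencher is still washing out.

If inhibition persists, soak overnight if the manufacturer allows it, since soft tubing such as Tygon holds the quencher longer than PTFE. Failing that, replace the tubing and tip.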